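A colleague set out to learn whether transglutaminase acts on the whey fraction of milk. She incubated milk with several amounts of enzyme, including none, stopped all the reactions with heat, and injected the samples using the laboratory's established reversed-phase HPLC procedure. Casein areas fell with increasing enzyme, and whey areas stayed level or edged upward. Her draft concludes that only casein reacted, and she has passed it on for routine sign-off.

The casein result can stand, but the conclusion about whey needs more evidence. An enzyme cannot make additional whey protein, so any rise beyond repeatability means something else is contributing to those peaks. Cross-linked products are the likely source, although their identity and the size of the bias are not established. Even the level peaks are uninformative, since added signal can cancel real loss. Validation on ordinary milk does not cover this, and another HPLC procedure could be misled too.

The essential revision is to separate the same samples electrophoretically. She should load the whole series, unheated milk and milk protein standards on a 4–20% SDS gel without reducing agent. Whey monomer bands that weaken with increasing enzyme, relative to the heated blank, would overturn her conclusion. Any percentage should come from calibrated densitometry.

She may yet be right, because the enzyme favours casein and whey loss depends on conditions. Until sufficiently precise independent measurements show that, the draft should list the areas and say that whey preservation has not been confirmed.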